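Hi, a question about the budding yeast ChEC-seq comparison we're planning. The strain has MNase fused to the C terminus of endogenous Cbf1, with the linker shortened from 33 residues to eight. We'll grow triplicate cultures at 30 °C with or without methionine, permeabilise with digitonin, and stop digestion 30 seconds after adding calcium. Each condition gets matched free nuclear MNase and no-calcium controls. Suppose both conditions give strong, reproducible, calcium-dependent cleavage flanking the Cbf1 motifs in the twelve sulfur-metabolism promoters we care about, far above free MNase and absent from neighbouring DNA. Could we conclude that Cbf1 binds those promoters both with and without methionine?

To read this as binding in both conditions, I need the cuts to come from DNA-bound Cbf1, and that binding to have existed in the culture. Promoters are accessible and MNase has sequence preferences, but cleavage far above matched free MNase, confined to the flanks of Cbf1 motifs, is not explained by either. Calcium dependence excludes breaks accumulated during growth or extraction. The shorter linker could restrict reach and hide real sites, but it gives no obvious way to create motif-specific signal, and all twelve promoters are positive.

The weakest link is timing, because the cells are washed and permeabilised without methionine before calcium is added. Suppose Cbf1 were absent from these promoters in methionine, and the washes triggered a starvation response that recruited it. Both samples would then look bound, and neither control would reveal the change. For that to happen, though, the cells would have to deplete their sulfur metabolite pools, reactivate Met4 and load Cbf1 strongly at all twelve promoters during a few minutes of handling, partly after digitonin has begun draining the metabolites that signalling needs. It would also require Cbf1 to have been kept off its sites beforehand. Cbf1 is an abundant nuclear protein that binds its motif unaided, and it does so at centromeres regardless of methionine. Sulfur regulation acts chiefly through Met4, whose complex can stabilise Cbf1 on DNA but is not required for it to bind. Handling might therefore shift the strength of the signal, but is a poor explanation for its presence.

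Cleavage is also cumulative and may approach saturation within 30 seconds, so similar peaks could conceal different occupancies. That would matter for a claim of equal binding, which is not being made.

With those results, I would conclude that Cbf1 binds all twelve promoters both with and without methionine. The risk of an artefact producing that pattern is small, and the experiment can go ahead as planned.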